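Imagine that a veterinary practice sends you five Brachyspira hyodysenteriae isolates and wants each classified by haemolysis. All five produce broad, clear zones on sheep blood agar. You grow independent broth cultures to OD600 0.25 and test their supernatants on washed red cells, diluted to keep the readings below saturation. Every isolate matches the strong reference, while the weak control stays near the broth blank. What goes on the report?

Report all five as strongly haemolytic, using the measurements you have.

It is worth understanding why one harvest is enough here. In this species, some strains show strong activity only once the culture becomes denser. Such a strain can look weak on a plate and at OD600 0.25, then equal the reference at around 0.55. So if you had a low reading in front of you, you would leave that isolate unresolved until you had tested the later harvest against matched controls.

Now look at which way our results point. These isolates already match the strong reference at the early harvest. The purpose of growing them further would be to uncover a capacity that the first test had missed, and they have just demonstrated that capacity. The weak control shows that the assay separates the two types, and dilution rules out a false match caused by saturation.

Write down the medium and harvest density, and send the report. Keep its conclusion to haemolysis, because this test alone does not establish whether an isolate causes disease.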